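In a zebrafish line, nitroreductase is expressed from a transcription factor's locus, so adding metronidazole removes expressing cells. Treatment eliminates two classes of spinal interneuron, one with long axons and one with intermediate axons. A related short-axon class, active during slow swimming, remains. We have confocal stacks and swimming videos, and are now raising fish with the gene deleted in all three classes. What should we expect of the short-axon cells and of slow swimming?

Start with what decides whether a cell disappears. Let x be the activity of the locus. Damage depends on both enzyme level and drug exposure D, so, roughly, a cell dies when kxD exceeds its tolerance T, where k is a constant. Every cell with x below T/(kD) remains. That boundary depends on the treatment and says nothing about how much factor a neuron needs.

Now let axon length be L(x). If it increases with expression across classes, deletion should move each class toward L(0). Any survivor with x above zero can therefore lose length, including those whose axons were already shortest.

The missing quantity is x. Measure it by fluorescent in situ hybridization in identified short-axon cells from untreated controls, taking mean intensity minus background and checking specificity in mutants. If signal is present, predict still shorter axons and poorer slow swimming. Score bout regularity and speed, since the fish will probably still swim. If a sensitive assay finds nothing, drop the prediction.

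This argument extrapolates from limited evidence in mice, so use a pilot clutch to estimate the effect.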